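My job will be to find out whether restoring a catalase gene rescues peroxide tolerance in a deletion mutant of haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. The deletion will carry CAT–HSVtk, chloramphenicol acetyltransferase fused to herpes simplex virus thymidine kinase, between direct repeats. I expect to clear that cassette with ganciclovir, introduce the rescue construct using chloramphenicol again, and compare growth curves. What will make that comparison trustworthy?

Everything depends on clearing the first cassette. Ganciclovir hardly slows Ha1 carrying CAT–HSVtk, so my recipient would probably remain chloramphenicol resistant. Untransformed cells could then pass as rescued lines and make the rescue seem to fail.

I will use 10 µg/mL 5-fluoro-2′-deoxyuridine in chloramphenicol-free medium instead, since it kills most marker-bearing Ha1 cells and spares wild type. Even if the culture looks dead, I will allow about 3 weeks for outgrowth. Then I will isolate clones and put the rescue construct only into one whose marker loss I have confirmed by PCR.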